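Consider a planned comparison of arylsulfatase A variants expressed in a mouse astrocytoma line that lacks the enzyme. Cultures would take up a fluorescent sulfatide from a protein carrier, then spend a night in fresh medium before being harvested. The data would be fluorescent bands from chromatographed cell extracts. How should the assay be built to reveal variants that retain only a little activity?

Work backward from a band. To contribute, a molecule must reach the cells, be cleaved, and end up in the sample. Roughly:

Product signal ∝ label delivered × fraction converted × fraction collected.

Conversion is small for a weak variant, so the other two terms must be large.

Delivery depends on the carrier. In deficient mouse astrocytoma cells, FuGENE HD gives three- to fourfold the cell-associated label obtained with albumin. Collection depends on where products go. Those of human fibroblasts are much stronger in the chase medium, so harvesting only astrocytoma cells could discard much of the signal. The procedure follows from these two facts.

1. Grow each variant to subconfluence in 35 mm dishes, along with normal-enzyme and no-enzyme controls.
2. For each dish, dissolve 5 nmol NBD-sulfatide in 1.5 µL methanol, combine with 1.5 µL FuGENE HD, and pipette into the medium.
3. After 6 hours at 37 °C, wash and supply fresh medium for 18 hours. Keep that medium, and extract the cells separately.
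4. Pass the medium through a 2 mL C18 column prepared with 1 mL methanol and two 1 mL portions of water. Rinse four times with 1 mL of 4 mM hydrochloric acid.
5. Elute with 6 mL chloroform/methanol (1:1), evaporate, and take up in 200 µL of the same mixture.
6. Run both fractions on a thin-layer plate in chloroform/methanol/acetic acid (190:9:1), with NBD-labeled sulfatide, galactosylceramide and fatty acid as references. Image with 473 nm excitation and 537 nm emission.

Finally, the band must reflect the right enzyme. Bright sulfatide shows only delivery, and fatty acid can appear without arylsulfatase A, as it does in deficient mouse macrophages and microglia. Score the variants by galactosylceramide above the no-enzyme control, and count both fractions until you know which holds most of it.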